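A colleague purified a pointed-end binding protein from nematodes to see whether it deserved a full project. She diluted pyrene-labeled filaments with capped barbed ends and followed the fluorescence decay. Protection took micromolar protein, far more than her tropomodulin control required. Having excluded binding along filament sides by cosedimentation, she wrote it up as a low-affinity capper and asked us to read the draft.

Excluding side binding does not turn a depolymerization midpoint into an affinity. Her protein might block growth at a hundredfold lower dose and rival tropomodulin. That behavior is documented in just one family, so she must test for it.

She should incubate seeds (0.8 µM F-actin, 8 nM capping protein) with each protein, from low nanomolar upward, then add 2 µM actin monomers (8% pyrene-labeled). After normalizing initial slopes to an uninhibited control, she should report the concentration giving half-maximal inhibition as an apparent dissociation constant, alongside her depolymerization midpoint.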